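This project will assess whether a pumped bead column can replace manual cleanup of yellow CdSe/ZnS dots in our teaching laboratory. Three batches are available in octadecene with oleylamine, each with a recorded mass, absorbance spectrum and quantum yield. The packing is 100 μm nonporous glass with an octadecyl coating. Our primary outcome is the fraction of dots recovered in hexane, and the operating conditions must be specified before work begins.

Recovery values arise from dots held in oil that wets the packing. Ethanol loading would reduce that oil and produce nonadherent aggregates, understating what the column can do. We will therefore condition and load with methanol, which is immiscible with the crude, after confirming fluorescent bead coating in a vial.

Washing will use methanol first and the more strongly extracting ethanol second, at 2 and 0.5 times the volume eluting 99.5% of a dye pulse. Following hexane elution, we will report the product-to-feed ratio of volume times dilution-corrected first-exciton absorbance.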